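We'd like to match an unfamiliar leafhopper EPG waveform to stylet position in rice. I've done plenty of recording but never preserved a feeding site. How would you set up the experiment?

I'd interrupt probes during the unknown waveform by freezing the insect in place, then section the tissue to find the stylet tips and salivary sheath. Practise first on a waveform you already know, such as xylem ingestion, to check that your method puts the tips where they belong.

Tape a previously uninfested leaf across an open frame so the insect can feed hanging underneath, confine access to a marked stretch of about 1 cm, and record as usual. Aim for one probe per site, since older tracks are hard to tell apart. Once the waveform is unmistakable, perhaps after 30 seconds, pour liquid nitrogen onto the face opposite the insect with the recording still running. A direct stream can knock it off and pull out the stylets. A large leafhopper, or one on a thick midrib or stem, may freeze too slowly this way, so compare stylet retention with both pouring directions in your practice runs. Shield the amplifier, keep cold vapour away until you pour, and reject samples where the waveform changed first.

Cut the wire and transfer the frozen segment into 95 to 100% ethanol prechilled on dry ice. Hold it there for about three days, then at −20 °C overnight, before warming gradually. Photograph the insect's position, because bodies often fall off. Embed in paraffin, cut serial cross sections at 10 to 15 µm, and stain with safranin and fast green. Keep every section, as tracks rarely stay in one plane. Rice silica dulls blades quickly, so change them often. If you have a confocal, thick, cleared hand sections are quicker and more likely to keep the stylets whole.

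Aim for 10 to 15 readable sites for the unknown waveform and about five each for those before and after it, freezing two to three times that many, plus spares for sectioning losses. Score them blind, recording tip position and sheath ending separately, since stylets can pull back and branches may be abandoned.

If the stylets won't stay in, lift the insect off mid-waveform and use unbranched sheaths alone. Collect honeydew alongside either method, because position doesn't prove ingestion. Rapid, watery droplets with little sugar suggest xylem, while slower, sugary, ninhydrin-positive ones suggest phloem.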